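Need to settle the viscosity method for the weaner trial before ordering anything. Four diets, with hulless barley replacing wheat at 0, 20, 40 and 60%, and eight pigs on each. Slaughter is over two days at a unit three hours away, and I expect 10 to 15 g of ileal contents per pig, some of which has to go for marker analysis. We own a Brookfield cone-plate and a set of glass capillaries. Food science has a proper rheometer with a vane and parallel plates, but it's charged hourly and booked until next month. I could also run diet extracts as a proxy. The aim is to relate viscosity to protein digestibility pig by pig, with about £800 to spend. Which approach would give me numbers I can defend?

Take the Brookfield to the unit and read fresh supernatant, since freezing can hide barley beta-glucan's effect on viscosity.

1. Balance diets across days and standardise time from feeding to slaughter.
2. Mix each pig's contents, take 3 to 4 g, and freeze the rest for marker and nitrogen.
3. Spin immediately at 12,000 g for 5 minutes.
4. Read 0.5 mL in duplicate at 39°C, at one shear rate common to all pigs.

Spend the money on travel, standard oil and any centrifuge or circulator hire. If the Brookfield can't travel, spin on site and read iced supernatants that day at a fixed delay, checking the loss beforehand on spare digesta. If you must freeze, read all supernatants, controls included, before and after heating (sealed, 80°C for 10 minutes, then cooled). This probably redissolves beta-glucan, but may not reproduce fresh values.

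Capillaries need too much liquid, extracts give no individual values, and the rheometer is only worthwhile for whole digesta. Include diet and day in your regression.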